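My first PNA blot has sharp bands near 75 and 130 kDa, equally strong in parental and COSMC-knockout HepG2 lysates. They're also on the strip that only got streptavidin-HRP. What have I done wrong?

You've probably done nothing wrong. Those bands are almost certainly endogenous biotin-containing enzymes, which are abundant in HepG2 and bind streptavidin directly. Pyruvate carboxylase runs near 130 kDa, and the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylase run near 75 kDa. Your streptavidin-only strip shows that the bands don't depend on PNA, so they say nothing against your knockout.

The cleanest fix is PNA conjugated directly to HRP, starting around 1 microgram/mL. To use your current reagents, add an avidin/biotin block after your normal blocking step. Incubate with unlabelled streptavidin or avidin for 15 to 30 minutes, wash, incubate with free biotin for the same time, and wash thoroughly before adding PNA. The order matters, because the biotin fills spare sites that would otherwise capture your lectin. Block with 3% BSA in TBS-Tween, since milk contains sugars and glycoproteins that interfere, and include about 0.1 mM each of calcium and manganese with the lectin.

If those were your only bands, the real signal is probably hidden by sialic acid, which prevents PNA from binding T antigen. Treat 20 to 30 micrograms of each lysate with a broad-specificity neuraminidase for an hour at 37°C in the supplier's buffer, before adding SDS sample buffer.

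Next time, run both lines with and without neuraminidase, plus about a microgram of asialofetuin as a positive control. Keep the streptavidin-only strip and add one with PNA preincubated in 200 mM galactose. You're looking for bands or smears that strengthen in the treated parental lane and largely disappear in the knockout or with galactose. Blank asialofetuin points to the lectin or detection, while ordinary fetuin digested alongside your samples will tell you whether the neuraminidase worked.

Should the controls work but the parental signal stay weak, try a membrane fraction to enrich glycoproteins. If you only need to confirm the knockout, PNA flow on neuraminidase-treated live cells is easier, as streptavidin can't reach those mitochondrial enzymes.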